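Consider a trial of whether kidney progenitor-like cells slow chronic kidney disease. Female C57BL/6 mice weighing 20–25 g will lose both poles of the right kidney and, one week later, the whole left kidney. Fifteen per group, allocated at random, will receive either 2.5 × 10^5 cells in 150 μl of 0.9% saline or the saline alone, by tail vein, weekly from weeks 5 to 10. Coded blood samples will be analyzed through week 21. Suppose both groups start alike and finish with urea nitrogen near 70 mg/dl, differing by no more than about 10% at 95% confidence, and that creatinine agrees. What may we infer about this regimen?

A null result could mislead if the controls had little disease to treat. Normal mouse urea nitrogen is roughly 20–30 mg/dl, however, so 70 represents substantial impairment with room for improvement. A 10% difference is about 7 mg/dl, against an excess of roughly 45.

The saline might also help both groups by correcting dehydration. Each 150 μl dose is about a tenth of blood volume, but it redistributes quickly and is excreted within roughly a day. A mouse drinks roughly 25–35 ml weekly, so the injection adds about 0.5%. Its 23 μmol of sodium compares with a few hundred eaten daily. Lasting protection from such amounts is implausible, particularly eleven weeks after the last dose. Both groups also receive the same fluid, so the comparison still isolates the cells.

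The supported inference is that six weekly intravenous doses of 2.5 × 10^5 cells gave no substantial lasting benefit in kidney function at week 21 in this model. An improvement in urea nitrogen greater than about 10% is excluded at the stated confidence, and creatinine corroborates this. Smaller effects, and other doses, routes or starting times, remain open.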